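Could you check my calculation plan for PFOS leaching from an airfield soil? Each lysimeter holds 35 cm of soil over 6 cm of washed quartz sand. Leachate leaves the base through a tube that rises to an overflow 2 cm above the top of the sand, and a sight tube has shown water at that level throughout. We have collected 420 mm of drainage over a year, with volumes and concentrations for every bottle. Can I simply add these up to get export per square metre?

Yes, you can. A sand bed becomes a concern when it drains, because PFOS collects at the air-water interfaces in its pores. Each centimetre can then delay breakthrough by several tens of millimetres of drainage. Your overflow keeps the water level above the whole bed, however, and the sight tube confirms that it stayed there. Submerged sand offers little such interface, and the quartz itself sorbs little PFOS.

Multiply each bottle's concentration by its volume, add the masses, and divide by the lysimeter's cross-sectional area. Concentrations in µg/L, volumes in litres and area in square metres give µg/m². Do this separately for each lysimeter, then report the mean and spread, with your usual blanks and analytical recoveries.

Plot cumulative mass against cumulative drainage as well. At a porosity near 0.35, your bed holds about 21 mm of water, so its ordinary travel delay is only about a twentieth of the year's drainage.

Keep the apparatus as it is, and describe the result as export with a water table at the base of the soil.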